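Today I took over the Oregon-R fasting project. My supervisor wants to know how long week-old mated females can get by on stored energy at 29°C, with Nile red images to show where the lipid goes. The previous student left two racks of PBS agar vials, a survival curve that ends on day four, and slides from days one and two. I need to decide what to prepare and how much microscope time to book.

That curve may understate their reserves by days, since flies can die prematurely on PBS. I'll pour the holidic diet's mineral base instead, using, per litre, 20 g agar, 3 g KH₂PO₄, 1 g NaHCO₃, 3 mL glacial acetic acid, 250 mg each of MgSO₄ and CaCl₂·6H₂O, 25 mg each of ZnSO₄·7H₂O and FeSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Some flies could reach ten days. I'll book imaging past day seven, because small fat body droppings of lipid appear only after about day five. With so little evidence available, I'll check against PBS in parallel.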